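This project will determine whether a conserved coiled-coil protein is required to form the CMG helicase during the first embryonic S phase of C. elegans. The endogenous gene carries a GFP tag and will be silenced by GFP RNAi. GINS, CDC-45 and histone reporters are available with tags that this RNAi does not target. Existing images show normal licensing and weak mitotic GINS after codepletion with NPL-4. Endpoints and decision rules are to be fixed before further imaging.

The primary endpoint will be the chromosome-to-nucleoplasm GINS ratio immediately after meiosis II. Mitotic GINS will not determine classification, because it can fall after loss of either an assembly factor or an activator.

Embryos will receive no npl-4 RNAi, and GFP loss will be verified. Recordings must cover the female pronucleus from meiotic exit through decondensation, and those starting at migration will be excluded. Untreated, cdc-45 RNAi and mcm-10 deletion groups will define thresholds for timing and enrichment.

Prolonged condensation is expected under both hypotheses, since both impair unwinding. Prolongation without chromosomal GINS will be scored as assembly failure, conditional on normal licensing and nuclear GINS. Prolongation with sustained GINS will be scored as suspected activation failure, subject to detection of CDC-45. Early EdU incorporation, TIM-1 accumulation and RPA foci will serve as supporting measures, and all should be low in a strong block.

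Unchanged timing will prompt retesting in the mcm-10 deletion for redundancy. An assembly classification will not exclude an additional activation function.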